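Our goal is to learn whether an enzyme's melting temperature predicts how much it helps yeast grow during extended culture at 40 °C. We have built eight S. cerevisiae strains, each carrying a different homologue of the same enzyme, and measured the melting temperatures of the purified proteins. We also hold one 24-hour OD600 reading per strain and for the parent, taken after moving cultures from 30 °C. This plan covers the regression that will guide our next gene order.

The response variable must be remeasured before any model is fitted. A helpful homologue can give parent-like densities for the first day or two in the heat, so regressing the present readings could flatten a real relationship and misdirect the order.

We will carry five colony-derived lineages of each strain and the parent through about seven daily passages in YPD at 40 °C. At each 24-hour reading, a volume equal to 0.1 × final volume / measured OD600 will seed the next flask at OD600 0.1. There is too little evidence to assume that all homologues settle on the same schedule. Transfers will therefore continue until the plotted densities of every strain are level over three passages.

Those closing three readings will be averaged to give one value per lineage. A homologue's benefit is the mean of its five values minus the parent's mean, and these eight benefits will be regressed on melting temperature. An abrupt rise confined to one lineage will prompt a repeat with independent transformants. Predictions will apply only to sustained growth at 40 °C.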